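A hurried reader might take a low endotoxin result and blank agar plates to mean that a worm culture contains no bacteria. Mycoplasma escapes both checks, since it lacks the lipopolysaccharide that endotoxin assays detect and generally fails to show on routine agar. Finding it takes a dedicated test.

A pale anther can be misread in the same way. Phloroglucinol stains mainly one building block of the wall polymer lignin, and nearly unstained anthers may still show lignin autofluorescence, probably because the polymer's makeup differs. Each negative result covers less ground than the claim drawn from it.

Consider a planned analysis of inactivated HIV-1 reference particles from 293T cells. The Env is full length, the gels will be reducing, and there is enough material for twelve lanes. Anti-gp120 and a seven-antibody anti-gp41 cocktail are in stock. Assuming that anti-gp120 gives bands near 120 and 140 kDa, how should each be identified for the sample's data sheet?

Identification here could easily rest on a failure to react, which excludes only those forms that the reagent is known to detect. The cocktail occupies the position of the endotoxin assay or lignin stain, and uncleaved gp160 that of the overlooked material. A cocktail can stain free gp41 intensely without revealing gp160, which can migrate near 140 kDa. The data sheet would then wrongly list two gp120 glycoforms and imply complete cleavage. The mechanism is unknown, and its reach across strains is uncertain.

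Enter the upper band as putative precursor and give it a dedicated test. Use an antibody to the membrane-proximal external region, such as 2F5 at 2 µg/ml, having confirmed its epitope in the strain. Run Env-free particles and a comparable quantity of gp160 alongside. Specific staining of the upper band but not the lower supports precursor, however faint. A negative is interpretable only if control gp160 appears.

Next, digest denatured, reduced material to completion with PNGase F. Anti-gp120 should show products near 60 and 90 kDa if precursor is present, and only the smaller otherwise. Use the remaining lanes for GNA lectin at about 2 µg/ml, which should favour the precursor's immature glycans.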